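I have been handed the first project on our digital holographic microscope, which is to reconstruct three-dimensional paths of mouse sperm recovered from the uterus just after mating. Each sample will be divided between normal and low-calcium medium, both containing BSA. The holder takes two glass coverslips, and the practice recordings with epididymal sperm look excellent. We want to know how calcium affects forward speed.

Those practice recordings cannot reassure me. Albumin keeps most epididymal sperm free, but I should expect around three quarters of fresh ejaculated sperm to catch on glass by their heads. Holography will faithfully reconstruct cells wagging in place. If half stay anchored, mean forward speed roughly halves, and any calcium effect on adhesion will resemble an effect on swimming. Filtering could leave me an atypical minority.

So the surface comes first. I will dip both coverslips, warm and clean, in molten 0.5–1% agarose in water, then drain and dry them. I will mount them facing inward about 100 µm apart, rehydrate with 37°C medium and drain.

This coating is unproven here, so I must divide fresh uterine sperm between coated and bare chambers and count beating cells with fixed heads, including brief attachments. I want about 10% or fewer, with normal beating. Otherwise I will check coverage or try poly-HEMA.

Then I can record at a short, fixed delay, measure unattached paths and report attachment for each male in both media.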